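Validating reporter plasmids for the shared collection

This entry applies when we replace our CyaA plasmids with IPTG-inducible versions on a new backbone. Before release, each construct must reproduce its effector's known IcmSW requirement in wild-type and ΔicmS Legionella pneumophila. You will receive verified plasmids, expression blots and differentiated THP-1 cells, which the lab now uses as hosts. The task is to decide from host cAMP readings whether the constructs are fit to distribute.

Most people would first grow both strains to peak motility and match their densities. This can make a good construct fail validation. On entering stationary phase, ΔicmS cells lose the coupling protein DotL to ClpAP, reducing export even of adaptor-independent cargo. Matching cannot cancel a loss confined to one strain.

1. Sample both strains hourly from early exponential into stationary phase, and immunoblot equal cell amounts for DotL. Record when the mutant's band begins to fade. Use your own growth curve, because optical densities differ between instruments.

2. Add IPTG in early exponential phase, at a concentration giving comparable, detectable fusion levels, and allow about 2.5 hours. This duration is a working choice, so confirm expression by blot. Start sooner if induction would run into the DotL decline.

3. Harvest both strains in late exponential phase, while density is rising and the mutant still has wild-type DotL levels. This step matters most. There is no need to await motility, because Dot/Icm is already functional and the promoter supplies the fusion.

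4. Wash the bacteria, spin equal numbers onto the host cells, and measure cAMP after one hour. Include established RalF and SdeA reporters in both strains to distinguish culture problems from plasmid problems, and a secretion-deficient strain to define background.

5. Calculate relative export as (mutant cAMP − background) / (wild-type cAMP − background). Accept the run if independent RalF is near one and dependent SdeA is far lower. Release constructs that match their known class.

6. If RalF falls despite equal expression, repeat with an earlier harvest, because DotL loss is the likely cause. Overproducing DotL should relieve that indirect defect. We have no firm figure for its size, so assay RalF at both phases if you need one.

This schedule is for inducible reporters in adaptor mutants. Native effectors often appear only near stationary phase, and routine infections still use motile cultures. Check DotL stability separately for ΔicmW or another strain background.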